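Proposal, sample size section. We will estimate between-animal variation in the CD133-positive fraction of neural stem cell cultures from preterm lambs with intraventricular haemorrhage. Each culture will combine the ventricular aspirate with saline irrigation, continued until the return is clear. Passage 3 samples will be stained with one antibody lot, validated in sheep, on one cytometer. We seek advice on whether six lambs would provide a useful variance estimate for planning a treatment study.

Review: Unreliable staining is the usual objection to sheep work, but a single validated lot deals with that reasonably well.

My concern is that each sample blends resident fluid with an uncontrolled quantity of wash. Cells that have built up in a space may mostly depart with its original contents. When successive portions differ like this, the composition of a pool depends on how long someone kept rinsing.

In preterm infants, limited evidence puts lavage-derived cultures at about a quarter CD133-positive, and those from the initial cerebrospinal fluid at more than twice that, probably because shed cells leave with the first draw. If lambs behave similarly, your mean will be low, and differences in irrigation will be counted as differences between animals. Heavier bleeds may take longer to clear, so you could even find a false link between severity and stem cell content. Adding lambs would not remove that bias.

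Please define each replicate as a culture grown only from undiluted haemorrhagic fluid, withdrawn with minimal suction before any saline enters. Cap and process that syringe by itself. Use the six lambs as a pilot, culturing their washes separately and measuring both fractions at passage 3, which should show whether the infant pattern holds in sheep. Then calculate the treatment study's size from the variance of the first-draw cultures alone.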